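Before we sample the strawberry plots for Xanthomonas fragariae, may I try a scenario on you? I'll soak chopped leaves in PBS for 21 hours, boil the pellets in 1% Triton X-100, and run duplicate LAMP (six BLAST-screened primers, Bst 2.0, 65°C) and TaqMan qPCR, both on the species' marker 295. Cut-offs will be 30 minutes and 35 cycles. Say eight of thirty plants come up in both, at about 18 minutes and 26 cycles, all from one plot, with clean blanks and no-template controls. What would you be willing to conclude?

The first thing I notice is that both assays target marker 295, so their agreement depends on that one sequence being specific. Could another leaf inhabitant be setting them both off? Strawberry does carry other bacteria, sometimes including other xanthomonads.

Let me think about what that would take. LAMP needs six primers to recognise eight sites in the right arrangement, and yours have been screened against the sequence databases. The same organism would also have to match the qPCR primers and the TaqMan probe. A passing resemblance wouldn't do that. It would need a close copy of a marker chosen because it distinguishes X. fragariae from its relatives, and nothing here suggests such an organism is present.

The signals fit a proper match, too. Poorly matched priming tends to give late, erratic results that disagree between methods. Yours would be about 12 minutes inside the LAMP cut-off and nine cycles inside the qPCR cut-off, which is roughly 500 times the template needed to reach that limit. The same eight plants come up both ways, and clean blanks and no-template controls argue against contamination or primer artefacts. Finding them all in one plot is also just what I'd expect of a pathogen spread by splash and planting material. So cross-reaction wouldn't hold me back.

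I'd conclude that X. fragariae is present in those eight plants, about 27% of the ones sampled, with a focus of infection in that plot. I'd report the other 22 as not detected. Then I'd treat the plot as infected: stop taking runners from it, avoid overhead watering and working it when wet, and clean tools before moving to the other plots.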